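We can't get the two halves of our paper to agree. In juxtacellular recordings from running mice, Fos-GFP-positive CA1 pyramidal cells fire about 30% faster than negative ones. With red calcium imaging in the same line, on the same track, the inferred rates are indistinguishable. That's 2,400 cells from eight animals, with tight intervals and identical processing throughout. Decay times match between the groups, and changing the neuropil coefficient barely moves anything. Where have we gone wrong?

Probably only in assuming that a spike gives the same signal in both groups. In slices, Fos-induced CA1 pyramidal cells give smaller calcium transients per spike with similar decays, so identical processing can make faster firing look equal. More cells won't remove that bias. It needs confirming in running mice, and the extra spikes could also be isolated ones, which red indicators largely miss.

First, split your juxtacellular spikes into singles and bursts, and pass simulated fluorescence from those trains through your pipeline at realistic noise. If the 30% disappears with equal signal per spike, detection could explain it. Also check that the electrical difference holds across animals at matched speed and depth, that indicator expression is comparable, and that segmentation isn't dropping quiet negative cells.

The decisive test is juxtacellular recording during imaging, comparing single-spike amplitudes and integrated ΔF/F per spike between groups. If responses are roughly linear, a positive-to-negative ratio per spike near 0.77 (1/1.3) would explain your whole gap. Calibrate each group separately, as there is no standard correction. Until then, trust the electrode for rates.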